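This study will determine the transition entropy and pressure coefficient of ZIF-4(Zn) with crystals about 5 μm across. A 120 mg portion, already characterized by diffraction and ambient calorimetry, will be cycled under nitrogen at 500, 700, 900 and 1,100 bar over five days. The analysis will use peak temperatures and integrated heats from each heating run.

We will analyze the exposed powder as a new material. Although these pressures lie below published collapse thresholds, nitrogen enters the pores and within hours can lastingly raise the transition by tens of kelvin and inactivate around half the mass, partly as a dense polymorph. After recovery, a wide ambient scan will replace the original reference. Diffraction above and below the transition will supply mass fractions for f = 1 − w(dense) − w(untransformed). We will report entropy per total mass and that value divided by f, fitting the coefficient only to pressurized runs made after repeat scans stabilize.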